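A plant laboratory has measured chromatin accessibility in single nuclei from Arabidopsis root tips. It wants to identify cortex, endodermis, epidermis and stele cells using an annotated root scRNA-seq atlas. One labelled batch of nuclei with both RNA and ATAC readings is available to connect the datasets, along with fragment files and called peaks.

**Which ATAC features should the laboratory try first, and why?**

It should try gene activity scores. Although the paired batch permits transfer on peaks, most peak counts in a nucleus are zero. Aggregation sacrifices distal information but can lower labelling error, apparently by easing that sparsity.

**How is the transfer carried out?**

Add up fragments within each gene and an upstream window, conventionally 2 kb. Define and normalize these totals identically in paired and unlabelled nuclei. In Seurat, use the paired batch as the bridge, derive its ATAC reduction from the totals, and project the unlabelled nuclei into it to receive atlas labels.

**How can the laboratory tell whether this helps in roots?**

It must check, because support from one human tissue may not extend to plants. Reconcile the label sets, withhold some paired nuclei, and predict them from ATAC with each feature set. Compare balanced error, the mean fraction misclassified per type. A single batch cannot reveal how batch effects would change the result.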